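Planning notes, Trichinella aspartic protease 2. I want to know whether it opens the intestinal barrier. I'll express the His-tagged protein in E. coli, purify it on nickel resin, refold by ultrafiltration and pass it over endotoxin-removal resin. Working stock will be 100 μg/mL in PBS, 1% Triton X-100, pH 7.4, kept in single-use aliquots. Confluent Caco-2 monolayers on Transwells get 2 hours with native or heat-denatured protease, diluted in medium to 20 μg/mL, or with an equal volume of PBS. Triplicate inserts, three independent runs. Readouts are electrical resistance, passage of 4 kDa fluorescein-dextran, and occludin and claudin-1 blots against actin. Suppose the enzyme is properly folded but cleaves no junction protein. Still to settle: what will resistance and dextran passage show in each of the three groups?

A Transwell barrier assay assumes that the test protein arrives in a vehicle that leaves cell membranes intact, so that leakage reflects the junctions. That holds for a soluble protein in saline, but this stock contains 1% Triton X-100. Diluting from 100 to 20 μg/mL is only fivefold, leaving 0.2% Triton, or roughly 3 mM, on the cells. This is more than ten times its critical micelle concentration and within the range used deliberately to permeabilise or lyse cells. Harmless exposure would require a concentration tens of times lower. Neither the protein nor any serum in the medium is likely to bind enough detergent to rescue the monolayer over 2 hours.

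The controls do not match this exposure. Heating denatures the enzyme but leaves the Triton, which clouds when hot and redissolves on cooling, while the PBS group receives none. Toxicity from the protein itself or from residual endotoxin is a much smaller concern, since Caco-2 cells respond weakly to endotoxin and the detergent will act first. The blots could also mislead, because extraction and detachment remove occludin, claudin-1 and actin unequally, changing their ratios without any cleavage.

Both the native and heat-denatured groups should therefore show resistance collapsing towards the blank-insert value, probably within minutes, with large and similar increases in dextran passage. The PBS group should retain high resistance and pass little dextran. This pattern would reflect detergent lysis and say nothing about the protease. The protein should be prepared without Triton, or stripped of it with detergent-adsorbing beads and rechecked for solubility and activity, since dialysis and ultrafiltration remove Triton micelles poorly. An identically processed buffer control and an LDH release assay should be included. With the detergent gone, and no other action of the enzyme on the cells, all three groups should stay tight.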